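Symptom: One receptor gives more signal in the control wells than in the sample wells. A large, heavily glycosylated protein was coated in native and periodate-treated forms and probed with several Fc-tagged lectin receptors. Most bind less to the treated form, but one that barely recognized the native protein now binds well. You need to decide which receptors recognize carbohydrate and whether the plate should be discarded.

It is customary to treat oxidized protein as sugar-free and blame any signal on stickiness, but oxidation is only partial. Periodate needs vicinal diols, so residues such as 3-substituted galactose or GalNAc survive. Outer damage may expose them, helping one lectin while depriving others. Expect this with macrophage galactose lectin on galactose-rich hemocyanins. The mechanism is unproven and other proteins may differ, so keep the plate and test the gain.

1. Compare native, mock-treated and PNGase F-treated protein with several periodate doses. If digestion requires dissociation, include dissociated, undigested protein.
2. Probe the coated material with labeled lectins of several specificities to see which sugars remain.
3. Run the receptor on an oxidized nonbinding glycoprotein. A gain limited to particular receptor and protein pairs argues against aldehyde capture.
4. Reduce leftover aldehydes, then confirm that EDTA and competing sugar suppress C-type lectin binding to the oxidized sample itself.

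A gain that passes these checks supports carbohydrate recognition. Unchanged binding after PNGase F does not contradict it, because O-glycans and core α1-3 fucosylated N-glycans remain.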